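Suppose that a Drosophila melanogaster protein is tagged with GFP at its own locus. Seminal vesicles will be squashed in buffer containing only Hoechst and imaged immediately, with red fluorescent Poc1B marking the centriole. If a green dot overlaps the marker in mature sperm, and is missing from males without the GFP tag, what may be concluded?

Model answer: Overlap with a marker can mislead when a detection reagent binds the site independently of its target. The centriolar region of mature fly sperm is such a site, since most tested goat and donkey IgG secondaries label it without primary, for unknown reasons. Immunostaining it calls for VHH or chicken IgY reagents, and for controls on mature sperm, as earlier stages can appear clean.

That artifact needs an antibody, however, and this sample receives none. The green light comes from the fusion itself, and the untagged males exclude autofluorescence and bleed-through.

The ordinary reading therefore stands without further controls. The tagged protein lies at the mature centriole, within the resolution of the microscope.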